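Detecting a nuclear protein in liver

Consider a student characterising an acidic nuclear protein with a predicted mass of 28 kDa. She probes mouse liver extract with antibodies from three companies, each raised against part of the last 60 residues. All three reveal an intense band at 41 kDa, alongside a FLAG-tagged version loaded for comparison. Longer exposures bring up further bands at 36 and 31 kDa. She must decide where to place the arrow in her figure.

The arrow cannot yet be placed. Overlapping immunogens can give all three antibodies the same abundant off-target, and FLAG can retard the standard beyond its added mass, producing a coincidental match. Either weak band could be the real protein, so each of the three needs testing. Add an N-terminal antibody, and run untagged, tagged and empty-vector transfections together. Then probe equal loads of normal and verified knockout liver with every antibody. Mark the band that disappears in the knockout, is recognised from both ends and migrates consistently with the untagged product.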